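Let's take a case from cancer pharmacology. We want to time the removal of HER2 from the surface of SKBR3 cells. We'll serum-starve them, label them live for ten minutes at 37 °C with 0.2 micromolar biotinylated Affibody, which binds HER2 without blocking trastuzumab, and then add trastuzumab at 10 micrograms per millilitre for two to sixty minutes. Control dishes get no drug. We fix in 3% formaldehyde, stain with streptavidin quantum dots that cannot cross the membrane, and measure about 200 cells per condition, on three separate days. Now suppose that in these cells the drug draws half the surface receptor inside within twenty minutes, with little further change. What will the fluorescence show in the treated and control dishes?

The signal comes from receptors that were labelled before treatment and remain accessible at fixation. Internalised HER2 takes its biotin out of reach of the quantum dots, so uptake should appear as dimming. Supply is ample: roughly 100,000 cells with two million receptors each carry about 0.3 pmol of HER2, against 200 pmol of Affibody and 67 pmol of trastuzumab per millilitre. Both should bind within a few minutes, although the two-minute point may partly reflect drug binding.

The label could itself cause uptake, or dissociate during the chase. To obscure the result, either loss would have to approach the drug's effect, averaging about 3% per minute. HER2 Affibodies bind tightly, generally remain bound for hours, and internalise slowly without appreciably activating the receptor. Basal HER2 uptake in SKBR3 cells is also slow and largely offset by recycling. Control dishes carry the same label, so time-matched controls account for the small loss expected.

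Crowding of the quantum dots deserves a size check. Two million receptors over roughly 2,000 square micrometres gives an average spacing of about 30 nm, compared with dots 15 to 20 nm across. Hiding a twofold change would require the dots to remain packed to capacity even after half the receptors had gone, when spacing would be about 45 nm. Dense clusters may be undercounted and soften the decline, but saturation across the whole surface is unlikely. A typical stain supplies a few picomoles of dots, also an excess.

Treated cells should therefore dim over the first twenty minutes to roughly half the control fluorescence, perhaps slightly more than half because of crowding, and then remain near that level through sixty minutes. Controls should stay bright, with at most a modest downward drift. No bright internal vesicles should appear, because the internalised receptor is never stained.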